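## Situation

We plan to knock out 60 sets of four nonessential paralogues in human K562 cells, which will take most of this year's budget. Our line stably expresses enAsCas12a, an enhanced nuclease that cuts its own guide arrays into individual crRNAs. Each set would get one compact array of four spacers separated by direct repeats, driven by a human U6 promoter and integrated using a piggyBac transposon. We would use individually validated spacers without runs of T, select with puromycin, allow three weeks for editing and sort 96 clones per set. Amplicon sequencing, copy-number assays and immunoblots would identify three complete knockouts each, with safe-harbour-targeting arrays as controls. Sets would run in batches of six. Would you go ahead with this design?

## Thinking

My first question is whether the array reaches the genome intact, given that the nuclease cuts RNA containing its repeats. That could matter for a vector with an RNA genome packaged in the presence of Cas12a. PiggyBac moves as DNA, however, so there is no such intermediate to destroy. Once it has integrated, U6 makes a separate guide transcript, and cutting that is exactly what we want. The puromycin resistance message should be unaffected.

Could transcription stop before the last spacer? You have excluded runs of T, and four spacers make a short transcript. Could the guides cut their own integrated array? The adjoining direct repeat does not normally supply a usable PAM. The four guides will share nuclease, but they are individually validated, and three weeks of continuous expression gives slower ones time to catch up.

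Next come the repaired alleles. I know K562 to be roughly triploid, so a set may present about twelve copies. If each independently has an 85% chance of being inactivated, about 14% of clones are complete knockouts, whereas at two thirds, fewer than 1% are. Yield is therefore a real uncertainty. However, Cas12a tends to make sizeable deletions, some in-frame changes also destroy the protein, and editing tends to be correlated within a cell, all of which improve on the pessimistic figure. Running six sets at a time will reveal any shortfall with most of the budget unspent, while more clones can still be sorted.

During outgrowth, losing four individually dispensable paralogues could prove lethal, but that would be a finding about particular sets. Among the survivors, a large deletion could hide an allele from amplicon sequencing, or an edited gene could still make protein. Your copy-number assays and immunoblots cover those cases. Three clones per set limit the influence of clonal quirks, and the safe-harbour arrays control for integration, cutting and selection.

I am fairly confident that the design is sound, though less sure that every set will yield three clones on its first plate. Yes, I would go ahead as planned.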